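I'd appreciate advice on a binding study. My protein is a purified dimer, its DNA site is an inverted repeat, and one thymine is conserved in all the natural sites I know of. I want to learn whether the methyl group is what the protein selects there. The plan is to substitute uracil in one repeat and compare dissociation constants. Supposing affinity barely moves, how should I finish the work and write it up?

Write "little net effect on affinity," and keep the recognition question open. Uracil can miss a position's sensitivity to a methyl. In vitro, phage 933W repressor tolerates it at one operator position despite a sharply altered footprint, yet binds about fivefold or more better with methylcytosine there than with cytosine. Your protein may or may not behave similarly, so here is my plan.

First, replace the T:A pair with C:G in one duplex and 5-methyl-C:G in another, and determine both constants in the same session. You need both, because going from T:A to C:G changes much more than the methyl.

Second, DNase I offers a practical look at the complex. Take thymine, uracil and methylcytosine duplexes, each labeled at a single end of one strand, and digest them alone and with saturating protein. The unchanged repeat should be protected, showing that protein is bound. Patterns that agree when free but diverge when bound indicate an altered complex.

If methylation clearly strengthens binding, report that the position is methyl-sensitive despite the uracil result.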